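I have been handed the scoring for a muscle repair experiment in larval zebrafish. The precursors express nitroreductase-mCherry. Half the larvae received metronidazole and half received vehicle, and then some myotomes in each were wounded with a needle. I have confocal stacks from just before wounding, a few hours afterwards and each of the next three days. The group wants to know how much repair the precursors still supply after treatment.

My first thought is to count red fibres, but that assumes each got its colour by fusion. The killed precursors probably released plenty of mCherry, which injured fibres could take up. Counting those would make the ablation look weaker than it was. My controls won't reproduce this, since it needs both killing and wounding.

So I need a history for every fibre, and I will match myotomes across the stacks, checking that the settings stayed constant. Anything red before wounding is old label. Anything that reddens within hours, only at wounds in treated larvae, and then fades is probable uptake. I will count only fibres that gain lasting label from about one to two days, taking the exact window from the vehicle larvae, and I will report what I excluded.

Survival needs its own count of intact mononucleate precursors against vehicle, leaving out debris-laden phagocytes. Uptake is inferred from timing, so I will write "probable". For doubtful cases, I will request imaging every ten minutes to look for a cell actually merging with a fibre.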